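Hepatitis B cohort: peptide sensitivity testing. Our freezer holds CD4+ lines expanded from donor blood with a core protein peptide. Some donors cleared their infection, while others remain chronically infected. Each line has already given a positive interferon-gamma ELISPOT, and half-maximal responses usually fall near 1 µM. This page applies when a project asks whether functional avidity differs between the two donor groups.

1. Use first-doubling lines with similar specific-cell frequencies, because prolonged culture changes the clonal mix.
2. Dilute from 10 µM to 10 nM in half-logs, then tenfold to **10 pM**. Uncommon high-avidity clones stand out only where the majority has stopped responding. Add dilutions if pilots stay positive.
3. Seed about 30,000 cells per well in duplicate, with several no-peptide wells, since the tail may be a few percent of maximum.
4. Designate the **lowest positive dose** as the main outcome before plating, because EC50 barely registers those clones. Positive means raw counts at least twice background, about five spots above it, and positive preceding doses.
5. Apply a Mann–Whitney test, tying lines positive at the final dose because their limits are unknown. List EC50 too, as it captures whole-curve shifts.
6. Compare backgrounds and confirm that tails remain after dividing by each top response. Otherwise, a stronger line can pass for a more sensitive one.
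7. Retitrate a subset, adding tetramer dilutions where available, because this readout has little supporting evidence and tails may depend on the antigen.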